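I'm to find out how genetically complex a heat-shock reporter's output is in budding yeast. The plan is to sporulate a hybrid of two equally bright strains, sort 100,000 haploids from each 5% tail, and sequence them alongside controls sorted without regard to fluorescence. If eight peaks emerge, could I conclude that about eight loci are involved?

The obvious fear is that passage through the sorter creates peaks, but the controls would reveal that. What bothers me is that each signal totals a long inherited segment, and totals shrink when their ingredients disagree. Reaction-time researchers meet this when people stumble over a new sequence and quickly adapt: averaging the whole block probably understates the stumble.

My blocks run along chromosomes. Equally bright parents may carry many raising and lowering alleles, and after one meiosis, close opponents would mostly still be together. Eight would therefore be a lower bound, and I could be wrong to call the trait simple.

Intercrossing without selection can raise the count as well as sharpen positions, probably because such opponents are plentiful. I'll mate the spores randomly in bulk and resporulate, twice, keeping numbers large, then sort from over a million haploids of one mating type. Since not every lab sees a gain, I'll map the first-generation haploids too, set matching false discovery rates from the controls, and see whether additional peaks replicate. Re-sorting chiefly boosts what is already exposed, so it gets only the time left after the third meiosis.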